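A procedure tuned on one population quietly assumes that the next will be built the same way. A chamber temperature that brings the common C57BL/6J mouse to fever range overheats the C58/J strain, possibly because these active animals generate extra heat. Their cooler resting temperature gives false reassurance, so the response to warming must itself be measured.

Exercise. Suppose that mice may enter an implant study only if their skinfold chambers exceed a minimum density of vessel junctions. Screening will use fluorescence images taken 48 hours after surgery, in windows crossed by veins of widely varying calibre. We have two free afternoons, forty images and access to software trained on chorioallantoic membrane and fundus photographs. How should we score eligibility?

Solution. The software was tuned elsewhere, and will be inclined to find the structures it knew there. Its training images are the standard strain, and our chambers are the new one. A plausible total length, like a cool resting mouse, reassures us about the wrong quantity. If broad veins are read as collections of small vessels, poorly branched chambers will be admitted.

Such software can indeed trace one very thick vessel as a web, perhaps because its width or texture is strange to it, and can give one junction several markers. Counts can run to roughly ten times a human's while the overlay looks right. Unlike a thermostat, this can't be fixed with an offset, because the excess need not be constant.

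Take pilot regions containing the widest veins, mark their junctions unaided, and then enlarge the overlay. Each vein should have one centerline, and each fork one marker. If false junctions are common, let one rater score all forty by hand, which takes about eight hours.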